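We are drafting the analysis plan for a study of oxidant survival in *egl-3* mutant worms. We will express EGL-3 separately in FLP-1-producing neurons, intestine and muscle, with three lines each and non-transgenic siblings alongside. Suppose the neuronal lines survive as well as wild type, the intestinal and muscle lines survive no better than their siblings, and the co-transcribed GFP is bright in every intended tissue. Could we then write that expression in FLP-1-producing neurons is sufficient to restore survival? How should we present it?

Yes, that would be the right reading. Trouble arises when a convertase rescues from several tissues, or only one is tried, and the authors take rescue as proof of its normal location. In one insulin-dependent dauer assay, for instance, EGL-3 transgenes aimed at neurons, intestine and muscle all have some effect. Results differ between labs, which is why each phenotype needs its own comparison.

Your design already contains that comparison. In the outcome you describe, one cell group rescues fully while the other tissues fail despite visible expression. There would be no broad rescue to explain. Such a pattern is an ordinary one for convertases, and your proposed sentence claims just what it supports.

I would handle the work in the standard way.

1. Use age-matched animals, and expose all genotypes to the same oxidant preparation for the same time. Include wild type and the untransformed mutant in each session.
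2. Score survival without knowing the construct, and repeat the assay on independent days.
3. Compare each line with its own non-transgenic siblings. Show the lines separately so that readers can see whether they agree.
4. Plot wild type beside the neuronal lines and give confidence intervals. The word "fully" should rest on how close their survival is.
5. Include reporter images for all three tissues. They show that the constructs that failed were expressed.
6. Name the promoters and the tissues tested, and keep the wording to sufficiency. Saying that these neurons are the required source would be a separate claim, needing removal of the native enzyme from them.

Your sentence does not need that removal experiment or any additional tissues. If the data come out as you suppose, write that EGL-3 expression in FLP-1-producing neurons is sufficient to restore oxidant survival, whereas expression in intestine or muscle is not, and submit the figure as designed.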